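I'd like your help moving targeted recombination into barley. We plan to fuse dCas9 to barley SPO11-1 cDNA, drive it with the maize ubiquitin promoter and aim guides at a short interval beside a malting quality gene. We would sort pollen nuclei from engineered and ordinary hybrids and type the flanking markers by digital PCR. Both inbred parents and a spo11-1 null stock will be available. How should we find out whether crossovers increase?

Make two changes: clone the genomic gene, and add mixed parental pollen to every run. In Kitaake rice, with your promoter, the genomic fusion rescues spo11-1 sterility while the cDNA fusion doesn't. Rice pollen typing also produces false recombinants that can match the real ones over short intervals. Results aren't uniform across labs, and barley may behave differently, so this starting plan checks both points.

1. Build the fusion with its introns. Missing splice forms or low protein output might explain the cDNA failure, but neither is proven.

2. Score fertility in homozygous nulls carrying the fusion, beside dCas9-only controls. Rescued rice sets about nine-tenths of its seed. Check anthers for full-length protein too, because SPO11-1 released from the fusion could account for rescue.

3. Generate plenty of hybrid transformants, and screen for fusion protein, each guide and target binding. In rice, as few as one in a hundred may qualify. Favour strong expressers, which can give a two- to threefold rise at a responsive rice locus. Fertility alone is no basis for choosing.

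4. Type the test hybrid, wild-type hybrid and parental mixture together. The mixture has no true recombinants, so its calls measure background, which shifts between experiments.

5. Load about seven wells per sample with 1,000–2,000 nuclei each. If a fifth are genotyped, each run yields 1,400–2,800 per sample. Pool repeats, aiming for about 10,000 each from the mixture and wild type.

6. Calculate fold change as (test − background)/(wild type − background). If test, wild type and mixture read eight, four and two per thousand, the increase would be threefold, although the raw ratio would suggest twofold.

When the mixture reads close to wild type, collect more nuclei. Advance the lines whose corrected increase holds across runs.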